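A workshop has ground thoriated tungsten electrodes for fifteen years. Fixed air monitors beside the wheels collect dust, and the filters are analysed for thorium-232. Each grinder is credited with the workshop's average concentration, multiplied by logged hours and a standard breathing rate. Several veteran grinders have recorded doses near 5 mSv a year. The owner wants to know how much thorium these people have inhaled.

Start with what the monitor sees. Recorded daily intake is A = C × t × B, for concentration, hours and breathing rate. True intake is I = A × g × b / e, where g is personal concentration over monitored concentration, b is actual over assumed breathing rate, and e is sampler efficiency. If a grinder breathes twice the average concentration and the inlet catches half the coarse dust, I is already 4A. Extra filters from the same monitors cannot reveal this.

Insoluble thorium accumulates in the lungs regardless of what the monitor catches. The burden is M = I × R, where R is the retention predicted for 1 Bq/day over that person's service. Hence I = (M − background) / R.

Obtain M by lung counting, provided the expected burden exceeds roughly 10–30 Bq. Otherwise consider 24-hour urine by ICP-MS, replacing R with predicted excretion. Take background from unexposed controls and predictions from current ICRP models, assuming slow absorption and the measured particle size.

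Compare I with A over the same years. Model assumptions can shift I two- to threefold, so vary them, and verify g, b and e directly.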